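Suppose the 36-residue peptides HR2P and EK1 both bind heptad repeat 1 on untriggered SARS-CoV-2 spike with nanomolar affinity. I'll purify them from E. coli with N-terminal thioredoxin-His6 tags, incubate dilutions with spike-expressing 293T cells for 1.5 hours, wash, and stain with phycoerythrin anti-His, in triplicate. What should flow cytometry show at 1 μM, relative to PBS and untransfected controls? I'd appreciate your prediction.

Taking your premise that heptad repeat 1 is accessible on untriggered spike, 1 μM is well above the dissociation constant. For a Kd of 10 nM, occupancy would be about 99%, and 1.5 hours is ample time to approach it.

Thioredoxin, at about 12 kDa, is nearly three times the size of either peptide, so could it get in the way? These peptides bind through the side of a helix, and a terminal tag on the usual flexible linker can swing clear. In that example, it would have to weaken binding roughly a hundredfold just to halve occupancy, while a tenfold penalty would still leave about 90% of sites filled. The tag might shift the titration midpoint, but it is unlikely to change the result at 1 μM.

Expect both peptides to give a clear PE shift in the spike-expressing cells, at or near the plateau and declining with dilution. Cells that escaped transfection will stay dim, and the PBS and untransfected controls should remain near background.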